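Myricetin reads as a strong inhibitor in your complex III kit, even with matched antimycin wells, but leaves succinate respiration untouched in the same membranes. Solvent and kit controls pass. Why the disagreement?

The most likely explanation is that myricetin reduces the assay's cytochrome c directly. This can raise the antimycin-insensitive rate, shrinking the calculated activity even if the total holds steady. Matched wells assume the background runs equally fast with the enzyme working or blocked, which can fail when myricetin competes for its substrates. It can also use up much of the oxidized cytochrome c before you start reading. Solvent and kit controls would still pass.

Plot the initial total and antimycin rates beside their difference at each dose. A steady total with a rising background suggests interference. A falling total with a stable background supports inhibition, provided acceptor remains. If the total falls and the background rises, both may contribute.

Look at your raw 550 nm traces for a high starting absorbance and an early plateau. Then mix myricetin with cytochrome c in assay buffer without membranes, both with and without quinol. A rapid rise at 550 nm without quinol confirms direct reduction, and little further rise with dithionite shows that the acceptor is exhausted. Adding fresh myricetin last and reading immediately may help at low concentrations, but otherwise this readout is unsuitable.

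The other possibility is real, partial inhibition that respiration conceals, because complex II usually limits succinate oxidation and complex III has spare capacity. Higher membrane concentrations or BSA in the respiration assay could also lower free myricetin, so match those conditions.

To settle it, measure oxygen uptake with about 0.5 mM duroquinol, adding rotenone and, if the membranes are coupled, an uncoupler. Compare total and antimycin-sensitive rates with and without myricetin, including a membrane-free blank for autoxidation. If both are unchanged while a submaximal dose of antimycin lowers them, treat the kit result as interference.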